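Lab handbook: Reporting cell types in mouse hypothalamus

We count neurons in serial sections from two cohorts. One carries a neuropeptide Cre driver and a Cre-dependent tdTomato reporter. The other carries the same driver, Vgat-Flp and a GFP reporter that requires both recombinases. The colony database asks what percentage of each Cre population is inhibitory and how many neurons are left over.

1. Do not divide or subtract the cohort counts. Different reporters can reveal different cells, so GFP neurons may lie outside the tdTomato population, even when they are fewer.
2. Detect Vgat RNA in sections from the tdTomato mice, because this tests the population you actually counted.
3. For each mouse, divide double-positive neurons by all tdTomato neurons. The tdTomato neurons lacking Vgat are the remainder.
4. Until then, enter each count with its genotype, spread and sample size. Leave percentage and remainder blank, because both assume that one population contains the other.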